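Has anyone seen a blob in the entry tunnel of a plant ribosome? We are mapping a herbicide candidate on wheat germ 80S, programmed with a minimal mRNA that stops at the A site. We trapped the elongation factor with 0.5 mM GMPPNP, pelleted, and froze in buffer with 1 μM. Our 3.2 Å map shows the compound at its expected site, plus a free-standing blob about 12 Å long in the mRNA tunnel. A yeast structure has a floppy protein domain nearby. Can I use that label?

Try GMPPNP before you borrow that label. Your blob is far too small for a domain but about right for a nucleotide, and it sits in an RNA-binding tunnel that your minimal message leaves unoccupied.

The number to remember is the 0.5 mM used for trapping. Pelleting need not strip bound nucleotide, and liquid comes along too. Add the carried-over fraction times 500 μM to your nominal 1 μM, and just 2% gives 11 μM.

Compare the blob with a well-resolved nucleotide in the same map, then dock GMPPNP, even if the factor already has one. You want the base lying flat on a stacking partner and the phosphates near lysine, arginine or magnesium. Next try your compound, buffer components and ions, using one half-map for refinement and the other for validation.

If GMPPNP holds up, describe it as a likely reconstitution artifact, quote the trapping concentration and claim no function. If nothing wins, leave the blob unbuilt. Precedent for this is slim, but you can test it with grids prepared without that analog.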